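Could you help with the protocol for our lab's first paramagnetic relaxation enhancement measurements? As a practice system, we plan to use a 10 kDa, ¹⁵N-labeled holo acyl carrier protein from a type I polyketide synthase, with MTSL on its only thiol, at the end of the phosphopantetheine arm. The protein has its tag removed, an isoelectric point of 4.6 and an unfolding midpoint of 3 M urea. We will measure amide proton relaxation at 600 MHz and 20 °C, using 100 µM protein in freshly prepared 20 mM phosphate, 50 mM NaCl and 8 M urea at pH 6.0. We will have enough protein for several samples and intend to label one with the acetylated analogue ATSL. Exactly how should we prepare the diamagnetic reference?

The reference must reproduce the MTSL sample's relaxation in every respect except for the unpaired electron. ATSL gives a similarly sized diamagnetic adduct, so the question is whether its small chemical difference matters here.

In a folded carrier protein, the two labels could dock differently against the surface and shift the arm's conformations. However, 8 M urea is far above the 3 M midpoint, so there should be no folded binding site. Residual contacts may persist, but they are unlikely to distinguish strongly between such similar groups.

Reducing the MTSL sample with ascorbate would avoid matching two tubes, but it introduces possible incomplete reduction and pH changes, and there is no shortage of protein. Concentration-dependent association is unlikely for an acidic, denatured protein at 100 µM. Carbamylation should be slow in fresh urea at pH 6.0 and 20 °C, and a shared buffer batch will match viscosity.

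The separate ATSL sample is therefore the appropriate reference. Reduce one batch of holo protein with 5 mM DTT for an hour, desalt into reductant-free phosphate buffer at about pH 7.2, and split it immediately. Add a tenfold molar excess of ATSL to one half and MTSL to the other, with equal amounts of acetonitrile from the stocks. Incubate both overnight at 4 °C in the dark, and confirm complete labeling by intact mass.

Remove free reagent and exchange both into the same batch of fresh 20 mM phosphate, 50 mM NaCl and 8 M urea at pH 6.0, with identical D₂O content and no reductant. Adjust each to 100 µM, record identical experiments at 20 °C, and subtract the ATSL transverse rates from the MTSL rates.

Confidence in this reference is high. Peak positions should nearly coincide, with the strongest enhancements around the serine carrying the arm.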